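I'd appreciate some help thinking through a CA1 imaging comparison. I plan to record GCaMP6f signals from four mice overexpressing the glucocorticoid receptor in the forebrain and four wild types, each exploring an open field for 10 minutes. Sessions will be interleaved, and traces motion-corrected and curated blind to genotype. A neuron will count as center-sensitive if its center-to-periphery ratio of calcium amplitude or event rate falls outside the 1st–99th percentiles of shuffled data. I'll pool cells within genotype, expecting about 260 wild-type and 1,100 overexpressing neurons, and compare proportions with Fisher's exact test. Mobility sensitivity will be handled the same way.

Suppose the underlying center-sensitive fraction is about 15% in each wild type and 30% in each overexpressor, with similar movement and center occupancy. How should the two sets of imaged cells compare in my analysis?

Let's put up the counts: about 39 of 260 wild-type cells against 330 of 1,100. That is a 15-point gap with a standard error near three points.

Now imagine we got the wrong answer with clean controls, and work backwards. Could unequal group sizes make it depend on the test? Fisher's test accommodates them, and at roughly five standard errors, chi-squared would agree. Pooling could mislead if one mouse drove the effect, but we've stipulated the same fraction within each genotype.

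Further back is cell detection, which blinding can't check. Does the fourfold yield mean we sample different cells or detect tuning more easily in overexpressors? We would need roughly a twofold bias to create or erase this gap. Yield often varies with lens placement and expression, so it alone doesn't imply that, though we should compare event counts and signal quality. Chance classification adds only about 2–4% of untuned cells in both groups.

So we should see about twice the center-sensitive proportion in overexpressors, near 30% versus 15%, with Fisher's p roughly 0.000001 at those counts. Showing the eight per-mouse fractions will support the genotype claim. Mobility sensitivity needn't differ, since nothing here specifies it.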